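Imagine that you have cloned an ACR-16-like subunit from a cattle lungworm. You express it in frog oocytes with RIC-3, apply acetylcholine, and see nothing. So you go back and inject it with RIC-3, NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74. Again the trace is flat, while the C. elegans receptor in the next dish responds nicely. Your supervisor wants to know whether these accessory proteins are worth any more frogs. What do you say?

If you answer that none of them helps, you may throw away the very protein you need. You have tested just one mixture. Two helpers can each wake a receptor up and yet leave it nearly silent when both are present. That goes even for NRA-2 and NRA-4, which we think of as partners. We do not know whether assembly goes wrong or translation is overloaded.

So take the mixture apart. Keep your positive control and a dish with subunit and RIC-3. Three more dishes get that baseline and exactly one extra: NRA-2, NRA-4 or EMC-6. Use 12.5 nanograms of each cRNA in 50 nanoliters. Record twelve to fifteen cells per dish with 100 micromolar acetylcholine, comparing on the same day, and do not quit before day three. You are looking for tens of nanoamperes.

Our knowledge here is narrow, so repeat your best dish with new oocytes. Then try another helper on top, with filler cRNA equalizing the totals. Unless the pair beats your best single helper, leave the newcomer out.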